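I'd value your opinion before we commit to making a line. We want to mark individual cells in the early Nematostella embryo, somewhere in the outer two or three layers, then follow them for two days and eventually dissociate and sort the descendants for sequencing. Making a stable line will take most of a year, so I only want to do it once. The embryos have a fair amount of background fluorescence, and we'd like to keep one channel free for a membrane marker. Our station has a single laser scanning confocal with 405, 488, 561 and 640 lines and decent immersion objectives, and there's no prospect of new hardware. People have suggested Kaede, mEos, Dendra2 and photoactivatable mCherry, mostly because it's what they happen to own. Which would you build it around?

I'd build it around Dendra2 fused to histone H2B, but only after testing it as injected mRNA. It is monomeric, so it tolerates the fusion, and you can see the green nuclei to aim at. Histone retention preserves the red signal, and concentrating it in nuclei helps against your background. Dendra2 also allows primed conversion, where blue and red light together convert mainly at their shared focus, with no extra hardware.

The biggest risk is dilution. Each division halves the red, so six divisions leave under 2%, whichever protein you choose. For the pilot, I'd do the following:

- Inject zygotes with H2B-Dendra2 and H2B-mEos3.2 mRNAs separately, starting around 100 to 300 ng/µl, and shield them from daylight.
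- Convert a small region inside one nucleus with brief, low-power 405 scans through your highest-NA water objective, stopping when the red plateaus.
- Take a stack immediately. The beam also converts along its path, so outer cells should be easiest, while the third layer may bring overlying nuclei with it.
- If it does, try primed conversion at about NA 1.3, within 50 µm of the coverslip. Scan at top speed for up to a minute with 488 and 640 together, starting at 2 to 4 µW and 1 to 2 mW respectively at the sample. Confinement is uncertain with these lines and yolky embryos, so check side views.
- At 48 hours, dissociate and run the actual sort, with uninjected and unconverted controls. Keep 488 exposure low beforehand, since it can slowly convert Dendra2.

Green and red will both be occupied, so put the membrane marker on 640, imaged sequentially with 488 to avoid accidental conversion. A membrane-targeted HaloTag with a far-red dye is worth including in the pilot to check dye penetration and bleaching.

I'd switch to mEos if it separates better from background in that sort and 405 is selective enough, since mEos3.2 responds poorly to primed conversion unless engineered for it. Kaede is bright and a good choice for filling whole cells, but as a tetramer it makes a poor fusion partner. Photoactivatable mCherry is preferable only if your membrane marker must be green, since it is dimmer and invisible before activation.

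If the red is gone by 48 hours, convert later or sort earlier. Should neither suit the question, you need a permanent genetic mark, such as light-activated recombination.

Before making the line, confirm that your promoter gives maternal expression, or the earliest embryos will have nothing to convert. You may also find that mRNA alone covers the two days and saves you the year.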